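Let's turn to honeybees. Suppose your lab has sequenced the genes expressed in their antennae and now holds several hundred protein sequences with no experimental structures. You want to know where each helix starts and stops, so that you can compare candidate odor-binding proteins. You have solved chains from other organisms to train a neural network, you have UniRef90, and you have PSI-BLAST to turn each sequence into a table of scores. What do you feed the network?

Give it the profiles from the first two search rounds, side by side, as raw log-odds. If you write down one thing today, make it "keep round one."

You will often see people run three rounds and discard everything but the last. That habit suits hunting for remote homologs, and for that job you should keep iterating. But think about who joins the alignment as you go. They are ever more distant cousins, and a cousin's helix need not end where your bee's helix ends. That is the likely reason predictions can get steadily worse through rounds three, four and five. At three, you may already be giving up a point or two against the early pair.

So how do you do it? Search with the entire sequence and set `-num_iterations 2`. Add `-save_each_pssm`, give `-out_ascii_pssm` a filename, and include `-save_pssm_after_last_round`, or your latest profile will be one round stale. Let thousands of hits through, because a short list throws away diversity. For inclusion, 0.001 is the traditional E-value, and nobody is promising that it's optimal.

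Now look in a few output folders. Are there two profiles? Good. Where a search converged early, let the first stand in for the second. Take twenty log-odds columns from each, making forty, and attach the one-hot code for the residue. What about the familiar sigmoid? It makes a strong score and a very strong score almost identical, so leaving it out may help a little.

I should warn you that labs don't all agree here, and your network or database may behave differently. So check. On validation data, try each round separately against the pair, and try the sigmoid against raw values. Use several seeds, and bootstrap whole chains. If lots of your proteins have hardly any hits, try adding round three for some of them.

Only then do you open the test set, whose chains must all be below twenty-five percent identity to your training and validation chains. You open it once, because any set you keep consulting starts to exaggerate how good you are.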